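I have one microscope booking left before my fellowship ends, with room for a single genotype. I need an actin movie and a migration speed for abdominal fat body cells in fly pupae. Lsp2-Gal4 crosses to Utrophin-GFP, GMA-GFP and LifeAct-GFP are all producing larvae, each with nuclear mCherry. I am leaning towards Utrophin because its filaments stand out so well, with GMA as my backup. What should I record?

Spend the booking on LifeAct-GFP, the only one of the three that does not significantly alter these cells' speed. Utrophin's prominent filaments are partly its own doing, and it slows the cells, probably by hindering contractile waves. Your backup also affects speed, even though it lacks those abnormalities and others have used it in fat body.

Mount pupae about 16 hours after puparium formation and capture the abdomen every 90 seconds for three hours. Track nuclei in Z projections, correct the links, and discard tracks under 90 minutes. Divide path length by duration and give one mean per pupa. Something near 2.3 µm/min is typical at this interval.

For the actin movie, take confocal frames of a horizontally travelling cell every 30 seconds for 20 minutes. You should see roughly two waves, strongest at the rear.

Write that the speeds are those of LifeAct-GFP-expressing cells, since a small bias remains possible. A successor can measure it against pupae with only nuclear mCherry, as the ratio of speeds minus one.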